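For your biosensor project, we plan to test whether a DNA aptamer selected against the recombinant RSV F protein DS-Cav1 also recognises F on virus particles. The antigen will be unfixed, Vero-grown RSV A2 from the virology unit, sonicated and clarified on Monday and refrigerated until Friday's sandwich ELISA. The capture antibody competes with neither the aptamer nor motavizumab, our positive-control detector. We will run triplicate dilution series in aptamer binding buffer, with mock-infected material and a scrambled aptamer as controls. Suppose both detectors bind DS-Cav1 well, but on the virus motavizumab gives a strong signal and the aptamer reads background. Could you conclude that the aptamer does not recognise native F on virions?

The inference requires that the virus in the well still displays the form of F against which the aptamer was selected. DS-Cav1 is engineered to remain in the prefusion conformation. Wild-type F on virions is metastable and refolds irreversibly into the postfusion form, losing much of its prefusion surface.

Several explanations for a negative result are already covered. The capture antibody does not compete with the aptamer, and binding to DS-Cav1 shows that the aptamer, buffer and detection chemistry work. Strong motavizumab signal above the mock control shows that viral F was captured, while the dilution series guards against a poorly chosen antigen concentration.

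Conformation is not covered. Motavizumab recognises antigenic site II, which is present on both prefusion and postfusion F, so its signal would remain strong even if nearly all the protein had refolded. That is a realistic possibility for unfixed RSV that has been sonicated and then refrigerated for four days, although the extent cannot be predicted from the handling alone. The recombinant control cannot reveal this loss, since it was stabilised against that very change.

Two quite different aptamers would therefore give the stated result. One recognises something peculiar to the recombinant protein, such as its foldon or tags, or a surface inaccessible on particles. The other recognises authentic prefusion F perfectly well but finds too little of it left by Friday. The second could be an excellent biosensor reagent for infectious virus.

The conclusion therefore does not follow, and drawing it carries a real risk of discarding a useful aptamer. The assay should use freshly harvested, gently clarified, unsonicated virus, with a prefusion-specific detector such as D25, compatible with the capture antibody, in parallel wells. Only if that detector gives a strong signal while the aptamer stays at background would the result support a failure to recognise native F on these virions.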